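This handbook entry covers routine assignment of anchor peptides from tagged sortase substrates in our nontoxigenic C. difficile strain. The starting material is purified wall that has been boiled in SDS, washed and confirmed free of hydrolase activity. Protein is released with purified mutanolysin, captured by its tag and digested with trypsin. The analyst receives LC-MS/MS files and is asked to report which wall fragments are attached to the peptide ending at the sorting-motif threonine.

An anchor's composition reflects every enzyme active during release. With intact cells or a presumed amidase such as CD27L, stems can lose L-Ala and start at D-Glu. Here, enzyme-free walls meet only a well-characterized muramidase, so conventional assignment applies.

1. Build candidates with sugars and L-Ala retained, because mutanolysin cuts the glycan backbone.
2. Include the usual cross-linked and deacetylated forms, because both occur in this wall.
3. Match masses, confirm with fragments as usual and draw L-Ala first, because it joins the stem to muramic acid.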